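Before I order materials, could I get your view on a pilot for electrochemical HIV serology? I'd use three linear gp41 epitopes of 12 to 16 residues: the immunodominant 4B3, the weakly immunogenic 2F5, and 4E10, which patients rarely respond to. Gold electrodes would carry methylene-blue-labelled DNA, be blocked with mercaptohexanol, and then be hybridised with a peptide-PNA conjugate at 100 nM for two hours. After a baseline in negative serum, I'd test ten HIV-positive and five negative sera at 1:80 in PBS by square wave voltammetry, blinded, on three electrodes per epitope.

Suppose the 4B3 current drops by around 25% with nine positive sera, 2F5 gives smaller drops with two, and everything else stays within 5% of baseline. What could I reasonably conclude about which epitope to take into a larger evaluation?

Let's follow an antibody from the serum to the current. At 1:80, abundant antibodies against an immunodominant region should remain plentiful, while rare or weak ones may fall below detection. Those that reach the electrode must then recognise a short peptide attached to PNA, and antibodies needing the folded protein get left behind.

Could the tether hide or distort the epitope? To overturn our choice, it would have to conceal responses to 2F5 or 4E10 in nearly all the patients. That is unlikely, since such responses are uncommon to begin with, and 4B3 is evidently accessible if nine sera respond. We might lose some binding, particularly to 4E10, which normally sits against a membrane, so its silence wouldn't prove that antibodies are absent. But we're choosing an epitope for this sensor, and performance on the tether is what counts.

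Once bound, the antibody restricts the probe's movement and slows electron transfer from methylene blue. Where else could current go? Serum proteins could foul the gold, or probes could be degraded or desorb. To mimic our result, these would have to remove a quarter of the signal only with positive sera and mainly on one peptide. Our negative sera stay within 5%, as do the 4E10 electrodes with the same chemistry in the same positive sera, so general signal loss is a poor explanation.

We could reasonably take 4B3 forward. Its response is about five times the background bound, and the ranking fits the known immunogenicity. Adding 2F5 would improve coverage only if it detected the serum that 4B3 missed, and 4E10 offers nothing here. Nine of ten positives and five clean negatives justify that choice without establishing diagnostic accuracy, so the larger evaluation should fix a cutoff beforehand and include early infections, different subtypes and many more negatives.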